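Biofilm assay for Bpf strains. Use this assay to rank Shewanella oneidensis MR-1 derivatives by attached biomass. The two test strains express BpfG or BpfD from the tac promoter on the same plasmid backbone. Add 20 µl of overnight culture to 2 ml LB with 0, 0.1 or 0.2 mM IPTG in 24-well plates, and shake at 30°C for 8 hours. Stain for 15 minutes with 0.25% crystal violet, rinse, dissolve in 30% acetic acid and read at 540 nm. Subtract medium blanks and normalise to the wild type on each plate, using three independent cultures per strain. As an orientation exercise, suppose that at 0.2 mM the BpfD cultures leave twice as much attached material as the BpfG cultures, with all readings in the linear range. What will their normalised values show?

At 0.2 mM IPTG, the normalised value for the BpfD strain will be about twice that for the BpfG strain, so BpfD ranks higher for attached biomass.

Within the linear range, blank-subtracted absorbance at 540 nm is proportional to the stained material left in the well. Dividing both readings by the same plate's wild-type value preserves their ratio. For example, if BpfD reads 1.2, BpfG 0.6 and the wild type 0.5 after blank subtraction, the normalised values are 2.4, 1.2 and 1.0. Where the pair sits relative to 1.0 depends on the actual wild-type reading.

Carrying a plasmid and overproducing a protein can affect attachment, but both test strains share the backbone, promoter and IPTG dose. The assay also ranks strains by what they leave attached, so any burden of expression is part of the phenotype being measured and does not upset the comparison.

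Record the mean and spread of the three cultures for each strain at each IPTG concentration, with an expected BpfD to BpfG ratio of about 2:1 at 0.2 mM.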